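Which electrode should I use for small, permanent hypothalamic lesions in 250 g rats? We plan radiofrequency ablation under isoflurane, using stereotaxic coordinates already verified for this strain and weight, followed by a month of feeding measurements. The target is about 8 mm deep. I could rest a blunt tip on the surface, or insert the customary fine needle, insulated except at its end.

Missing the nucleus is the common concern, but your coordinates are verified. Heating an embedded needle does recall a hazard of rat atrioventricular node ablation, where it can stick and tear the heart on withdrawal. There, a polished 0.8 mm tip rested between fat pad and aorta can give lasting block, whereas a 2 mm tip usually hits the aorta fatally. Cardiac results vary between labs, so anyone doing that operation should pilot it.

Bleeding out in that way requires a torn wall with a chamber of blood behind it. Your target is in solid brain, where temperature-controlled needle lesions are a textbook method, and surface heat couldn't reach it without destroying everything above. Insert the insulated needle and use your standard settings.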